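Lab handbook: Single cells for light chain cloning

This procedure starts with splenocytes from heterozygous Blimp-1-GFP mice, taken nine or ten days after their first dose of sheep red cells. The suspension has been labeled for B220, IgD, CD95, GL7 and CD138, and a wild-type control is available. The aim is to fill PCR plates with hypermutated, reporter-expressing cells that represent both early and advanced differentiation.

1. Gate B220-positive, IgD-low, CD95-positive cells at every GL7 level. GL7 apparently declines as Blimp-1 increases, so demanding it loses mutated cells.
2. Plot GFP against GL7, because neither identifies the wanted cells alone.
3. Take all GFP-expressing GL7-positive cells, since dim and bright ones are both mutated.
4. Among cells with little or no GL7, keep the bright ones, which are mutated, and reject the dim ones, which are mostly germline.
5. Sequence a few cells from each region, including the rejected one, because the supporting evidence is thin.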